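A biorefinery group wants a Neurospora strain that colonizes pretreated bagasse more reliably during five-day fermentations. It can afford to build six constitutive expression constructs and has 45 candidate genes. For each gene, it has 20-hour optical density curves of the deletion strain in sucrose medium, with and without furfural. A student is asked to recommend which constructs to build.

Question 1. Most people would start by choosing the six deletions with the worst curves. What could that overlook?

Answer. It could overlook genes whose loss causes clear sensitivity on agar but none in microplates. Constitutive expression of such genes can still improve tolerance. The evidence is sparse, so the group must compare formats to learn whether its candidates include any.

Question 2. What should be measured before choosing?

Answer. Assay all 45 in liquid and on agar at zero, moderate and strong doses, with wild type and three independent replicates. Track colonies for several days, fitting extension after recovery. Compute each mutant's treated/untreated rate and divide by the same ratio for wild type. A result below one suggests sensitivity. Score lag and endpoint inhibition individually, and count germination at four and six hours to distinguish early defects.

Question 3. Which genes deserve constructs?

Answer. Any gene with a repeatable defect beyond wild-type variation in either format is eligible. Favor those that pass complementation and still matter on bagasse, since carbon source shifts tolerance. Then test each construct, because improvement is not guaranteed.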